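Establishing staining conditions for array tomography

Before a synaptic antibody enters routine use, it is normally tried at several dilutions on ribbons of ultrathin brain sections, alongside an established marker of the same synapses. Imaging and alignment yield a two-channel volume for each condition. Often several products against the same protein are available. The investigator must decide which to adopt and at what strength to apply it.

These decisions call for different measurements. Synaptic fraction, the number of detected synapses divided by candidate puncta, ranks products. Synapse density, the same number divided by volume, sets the dilution and breaks ties.

Both come from one analysis of at least three consecutive sections. Each channel becomes a probability map through Φ((intensity − image mean)/image SD), where Φ is the standard normal cumulative distribution. Probabilities are multiplied over 0.2 × 0.2 µm, and signal must span two 70 nm sections. Candidate and reference are combined within 0.2 µm for colocalization or 0.6 µm for adjacency. A cutoff, initially 0.9, is checked visually and applied to every condition.

Searching for the dilution with peak fraction is unreliable because there may be no real peak. A validated antibody loses puncta on and off synapses at similar rates, leaving the fraction nearly level across a hundredfold range while density declines roughly two- to eightfold. Preserve density unless sacrificing some buys a large improvement in fraction.

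Support for this flatness is thin, so inspect both curves, especially with poor antibodies, fixed intensity thresholds or greater dilution.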